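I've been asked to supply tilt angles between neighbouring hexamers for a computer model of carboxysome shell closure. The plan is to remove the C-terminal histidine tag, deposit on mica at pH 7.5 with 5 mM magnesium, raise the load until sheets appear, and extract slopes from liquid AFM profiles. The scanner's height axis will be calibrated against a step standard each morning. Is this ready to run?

Anyone turning heights into angles worries about the vertical scale, but the daily calibration covers that.

What bothers me is that we will strengthen attachment until we get an image, and then treat the geometry as the specimen's own. Weak joints can yield to the forces that fasten an assembly down. The picture may be crisp and repeatable while mostly describing the surface underneath.

Our weak joints are the contacts between hexamers. Cleavage removes the positive tails that bind negatively charged mica, and adsorption may then need magnesium and several times more protein. Sheets obtained that way can be flat even when the tagged protein forms dishes. Direct adhesion is probably responsible, although the effects of tag, magnesium and load haven't been separated. My angles would err towards zero, and the modellers might decide that some other component must supply all the bending.

The plan needs changing. I'll leave the tag, linker and protease site in place as a flexible anchor, and switch to MES at pH 6.5 without magnesium, since histidine-tagged protein adsorbs much better below pH 7. I'll apply 50–100 ng and allow up to an hour for islands to form. Measured from bare mica, a tethered layer should stand roughly a nanometre above its structural thickness. Because patches remodel, I'll take each slope from a single scan, and pass the angles on as measurements of tethered patches that may differ from those in a cell.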